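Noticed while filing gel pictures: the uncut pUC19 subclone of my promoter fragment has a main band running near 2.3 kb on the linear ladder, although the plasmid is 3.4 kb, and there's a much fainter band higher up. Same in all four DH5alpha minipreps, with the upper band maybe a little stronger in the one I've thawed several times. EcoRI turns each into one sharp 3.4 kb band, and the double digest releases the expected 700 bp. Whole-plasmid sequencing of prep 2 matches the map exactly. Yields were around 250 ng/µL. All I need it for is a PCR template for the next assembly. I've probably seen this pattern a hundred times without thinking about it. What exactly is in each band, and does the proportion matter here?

The main band is supercoiled plasmid, the faint upper one is almost certainly nicked plasmid, and the proportion doesn't matter for my PCR. This is what a healthy miniprep looks like.

In the supercoiled form, both strands are intact and the circle is wound into a compact shape, so it moves faster than linear DNA of the same length. An apparent 2.3 kb is about right for 3.4 kb. One break in either strand lets it relax into an open circle, which runs more slowly. A little nicking happens during any prep, and handling and repeated thawing can add more, which fits my much-used tube.

A supercoiled dimer could also run up there and would give the same 3.4 kb EcoRI band, though it's less likely in recA-deficient DH5alpha. I don't need to distinguish them, because all these forms carry the same sequence and amplify well. The digests and sequencing have already confirmed the construct.

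I'll use prep 2, since it's the sequenced one, dilute a little 1:250 to about 1 ng/µL, and put 1 µL into a 50 µL reaction with a proofreading polymerase for about 25 cycles. If the next assembly also uses ampicillin selection, I'll treat the product with DpnI so that leftover template doesn't give background colonies.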